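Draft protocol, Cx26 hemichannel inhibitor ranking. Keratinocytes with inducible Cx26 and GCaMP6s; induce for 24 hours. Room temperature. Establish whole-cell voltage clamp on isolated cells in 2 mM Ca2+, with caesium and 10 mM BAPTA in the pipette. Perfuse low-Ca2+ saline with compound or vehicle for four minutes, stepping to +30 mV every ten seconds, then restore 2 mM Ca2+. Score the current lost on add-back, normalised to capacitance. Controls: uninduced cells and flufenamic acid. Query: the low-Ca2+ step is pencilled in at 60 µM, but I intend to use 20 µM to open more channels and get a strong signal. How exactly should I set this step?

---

Does lowering calcium cost you signal? It could if you were scoring GCaMP6s, since calcium would be both the blocker and the ion being detected. Here you score current, carried mainly by monovalent ions. BAPTA will largely silence the sensor anyway. So 20 µM should give at least as much current as 60 µM. The gain may be modest, because both already relieve much of the block.

Will the cells tolerate it? Open hemichannels can cause swelling and loss of metabolites. But the exposure lasts only four minutes at room temperature, and the pipette supplies the cell. BAPTA limits calcium loading on add-back. I think that risk is small.

Could other currents contaminate the score? Low calcium can reveal native hemichannels and other cation conductances. Uninduced cells measure that background under the same conditions. Caesium suppresses potassium currents, and isolated cells remove junctional coupling. Flufenamic acid is not selective, but it is a useful positive control alongside the uninduced cells.

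Can you set 20 µM reliably? Yes, well enough for a ranking. Nominally calcium-free saline usually carries a few micromolar, and one shared batch keeps that offset equal across compounds. EGTA would buffer poorly at this level and could strip out the calcium you intend to leave.

I am fairly confident your change is sound, so use 20 µM. Add calcium chloride to that concentration in one batch of nominally calcium-free saline, with no chelator. Keep magnesium, pH and vehicle the same as in the 2 mM solution. Run the four minutes and the voltage steps as drafted, then restore 2 mM and score the lost current.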